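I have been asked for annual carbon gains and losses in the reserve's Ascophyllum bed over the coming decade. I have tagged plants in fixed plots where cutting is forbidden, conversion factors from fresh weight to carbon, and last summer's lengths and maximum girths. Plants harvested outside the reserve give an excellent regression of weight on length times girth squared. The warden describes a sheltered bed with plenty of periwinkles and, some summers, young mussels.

My carbon changes will be differences between biomass estimates, so girth must mean the same thing every year. Mussels caught in the canopy would enlarge it, and 10% extra becomes about 20% more apparent carbon. Separating shoots tied by their byssus threads would break them, causing real losses.

I will switch now to length (L) and circumference 2–3 cm above the holdfast (c), fitting ln(mass) = a + b ln(L × c) on outside plants, cleaned before weighing. I accept a looser fit. The mussel effect is unquantified, so I will also log fouling and check repeat readings.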